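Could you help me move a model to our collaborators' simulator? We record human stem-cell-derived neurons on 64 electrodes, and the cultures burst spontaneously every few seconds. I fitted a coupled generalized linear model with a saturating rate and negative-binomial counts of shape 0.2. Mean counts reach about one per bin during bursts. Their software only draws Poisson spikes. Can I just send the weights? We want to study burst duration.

Send the count distribution too. Its extra variance, λ²/r for mean λ and shape r, falls mostly inside bursts. There, saturation blunts large counts, while runs of zeros can collapse the activity, so the noise seems to end bursts. With Poisson draws and your weights, expect frequent, prolonged bursts. Refitting under Poisson would probably make them very sparse.

Have your collaborators draw g from Gamma(shape 0.2, scale 5), independently per electrode and bin, then sample Poisson(gλ). That restores your distribution exactly. The amount of lengthening is unestablished, so compare free runs with both samplers.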